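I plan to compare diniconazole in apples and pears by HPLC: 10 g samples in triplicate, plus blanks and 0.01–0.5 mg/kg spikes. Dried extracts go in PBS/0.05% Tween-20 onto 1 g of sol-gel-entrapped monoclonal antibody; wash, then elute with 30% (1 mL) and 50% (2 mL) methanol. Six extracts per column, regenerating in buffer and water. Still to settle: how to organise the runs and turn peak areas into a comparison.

Could reuse wear the columns out? The silica cage retains and stabilises the antibody, and brief exposures to 30–50% methanol followed by buffer are mild, so six cycles should cost little binding. The spikes pass through the same columns, so recovery is already being measured.

I'll give each column both fruits in randomised order, distributing blanks and spikes among them. Peak areas convert to concentrations against a standard curve. Multiplying by final volume and dividing by the sample mass loaded gives µg/g, which equals mg/kg. I'll correct each fruit by its own blank-subtracted spike recovery, then report both means and the apple–pear difference with its 95% confidence interval.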